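Read hastily, falling antibody staining says that human T cells lose the receptor TIM-3 as they are expanded in culture. In fact, the total can be rising. Older cells keep much of it inside, where antibodies applied to the intact surface never go.

It is equally easy to blame a faulty DNA-removal column when bacterial DNA persists in RNA from sputum. The column works once the sample has been shaken with fine ceramic beads, probably because the DNA was locked within unbroken bacteria.

Each procedure acts only on what it can touch, and overlooks whatever is shielded.

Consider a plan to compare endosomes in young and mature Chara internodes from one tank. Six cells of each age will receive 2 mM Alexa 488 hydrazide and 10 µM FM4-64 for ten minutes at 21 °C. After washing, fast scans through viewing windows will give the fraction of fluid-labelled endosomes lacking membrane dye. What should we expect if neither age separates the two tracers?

The measurement counts failures to stain, behind a covering that may differ between groups. Such counts tend to rise wherever access is poorest. Here the wall takes the place of the T cell's membrane or the bacterium's envelope, and probably retains each dye according to its charge and size. An endosome formed before enough FM4-64 arrives goes unstained by it, much as internal TIM-3 does.

Expect a substantial single-labelled fraction, which in Chara runs to about 40%. If walls of different ages delay the dyes differently, sorting might even appear to change with development.

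Unlike the earlier samples, these cells must keep working, so the barrier has to stay. Avoid the false sorting of a short warm pulse by halting endocytosis until both dyes are through. After ten minutes of chilling, incubate with both for 45 minutes on ice, wash for ten in ice-cold medium, and chase for about 40 at room temperature. The single-labelled fraction should fall below a tenth, although the evidence is thin. If either age stays higher, prolong its cold loading to a plateau before comparing them.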